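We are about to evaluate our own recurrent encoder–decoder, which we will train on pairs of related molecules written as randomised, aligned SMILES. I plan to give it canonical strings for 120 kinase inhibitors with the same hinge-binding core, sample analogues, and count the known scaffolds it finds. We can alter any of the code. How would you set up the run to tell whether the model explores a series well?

Your model will learn from randomised, aligned pairs but be examined on canonical strings. For ANNalog on orexin-2 antagonists sharing a core, putting that core first recovers roughly two to four times as many scaffolds, and forcing it as the output's opening adds more. Yours is another model, so check whether canonical inputs undersell it too.

Take three dozen inhibitors and prepare four conditions: canonical, randomised with the core late, core-first, and core-first with a forced prefix. Make the reordered strings by shuffling with RenumberAtoms and writing with canonical=False, then locate the matched core atoms in _smilesAtomOutputOrder. To force the prefix, pass the opening core tokens as already generated, leaving the positions you want varied free.

Use multinomial sampling at equal budget, ideally 5,000 outputs per input. Compare core retention and mean recall, which is distinct known Bemis–Murcko scaffolds recovered over those known, omitting the input's own from both. A tie between core-late and core-first means that randomising suffices for unforced runs. Evaluate the full series with the winning format, even if that is canonical.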